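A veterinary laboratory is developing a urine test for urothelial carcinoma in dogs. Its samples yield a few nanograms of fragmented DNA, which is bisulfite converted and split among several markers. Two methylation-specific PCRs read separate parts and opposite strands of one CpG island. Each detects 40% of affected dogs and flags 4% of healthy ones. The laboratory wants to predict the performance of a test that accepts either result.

Forecast from independence, then reduce the gain by about 30%. The reason lies in how templates reach the tube.

Even a uniformly methylated island becomes separate templates after fragmentation and conversion. If an assay receives an average of λ amplifiable tumor copies, its chance of receiving any is 1 − exp(−λ). When λ is small, one assay often misses what the other catches, so assuming redundancy undercounts detections.

If all dogs shed equally, assays with detection rates p and q would both miss with probability (1 − p)(1 − q). Their combined rate would be U = p + q − pq, here 64%.

Dogs actually shed unequally, so misses cluster and pull the yield toward the better single rate, M. Approximate this as M + k(U − M). With k = 0.7, sensitivity is about 57%. The same expression raises false positives from 4% to nearly 7%.

The value 0.7 is a tentative figure borrowed from human urine. Measure the combined rate C in real canine specimens and replace it with (C − M)/(U − M).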